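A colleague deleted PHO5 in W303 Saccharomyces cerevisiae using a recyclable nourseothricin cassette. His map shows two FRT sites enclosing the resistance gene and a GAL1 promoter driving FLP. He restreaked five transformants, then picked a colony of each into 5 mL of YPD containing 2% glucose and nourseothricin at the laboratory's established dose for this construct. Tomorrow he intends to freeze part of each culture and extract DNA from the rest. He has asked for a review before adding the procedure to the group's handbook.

The promoter in front of FLP is GAL1, which is tightly repressed in S. cerevisiae growing on glucose. His medium therefore holds the recombinase off, and his selective overnights are appropriate.

The promoter deserves a look because a similar cassette behaves differently. When a SAT1-flipper uses the Candida albicans MAL2 promoter, S. cerevisiae carrying it grows poorly in nourseothricin broth and should be propagated on YPD agar with 10 or 75 µg/mL of the drug. That promoter leaks in this species, and continual marker loss is the likely, though untested, explanation. His construct does not contain it, so there is no reason to move his cultures onto plates.

The handbook can give the procedure as he planned it.

1. Restreak transformants for single colonies on selective YPD agar, including the untransformed parent to confirm that the drug stops it.
2. Inoculate one colony per clone into 5 mL of YPD with 2% glucose and the established nourseothricin dose.
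3. Shake overnight at 30 °C.
4. Mix 0.5 mL of culture with 0.5 mL of sterile 30% glycerol, giving 15%, and store the labelled vial at −80 °C.
5. Pellet the remaining cells, wash them in water, and extract genomic DNA.
6. Amplify across both cassette junctions and check that the PHO5 coding region is absent, using parental DNA as a control.
7. Keep the stocks of clones that pass, and discard the others.

When he wants to recycle the marker, he can grow a verified clone in galactose medium without the drug and plate for single colonies. He should then identify sensitive colonies by streaking with and without nourseothricin, and confirm excision using primers that flank the locus. Until then, he should keep the strains on glucose. The five cultures already in the shaker can be used tomorrow as intended.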